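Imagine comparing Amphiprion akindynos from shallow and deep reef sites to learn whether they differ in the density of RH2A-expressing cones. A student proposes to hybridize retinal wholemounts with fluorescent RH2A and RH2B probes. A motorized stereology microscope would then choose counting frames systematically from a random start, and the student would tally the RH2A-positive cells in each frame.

Question 1: Does unbiased placement of frames ensure the right density?

Answer: No. It samples fairly only what the preparation reveals. In this anemonefish, counts of hybridized cells usually fall below morphological counts and vary more from fish to fish. That could obscure a depth effect or be mistaken for biological variation.

Question 2: Could the student just scale up the counts, or switch to brightfield on the same slides?

Answer: Neither is safe without checking. The shortfall is recognized from the overall look of maps, which supplies no multiplier, and some retinas show little of it. Brightfield would help if cones were present but undetected, but not if processing had removed them. Either explanation remains possible.

Question 3: What should be counted?

Answer: Double cones should be counted, since nearly every one has an RH2A member paired with an RH2B member. The student should confirm this arrangement with probes at both depths, then run the stereology on separate fixed, unhybridized retinas. Each double cone counts once, and the sites should be compared on double cones per square millimetre.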